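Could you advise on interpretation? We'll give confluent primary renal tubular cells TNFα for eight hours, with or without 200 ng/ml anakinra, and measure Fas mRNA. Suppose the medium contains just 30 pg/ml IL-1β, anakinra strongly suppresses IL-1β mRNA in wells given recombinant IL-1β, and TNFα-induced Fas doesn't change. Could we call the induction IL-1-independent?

Your argument depends on an endpoint falling whenever its input falls. Endpoints that are easily driven to their limit needn't do so, and real contributors then seem dispensable. In drug-treated prostate cancer cells, for instance, harsh stress hides the delay in RNA-protein granule assembly caused by androgen receptor knockdown, probably by overwhelming the need for that support.

Your 30 pg/ml sounds mild, but it is close to the dose that nearly maximizes Fas in these cells. Neither low secretion nor your control protects you from a false negative.

IL-1β mRNA can drop tenfold under anakinra while Fas stays fully induced, probably because Fas saturates so much earlier. Obtain a Fas dose-response to IL-1β, below 1 pg/ml if necessary. Take a fully inducing dose that comfortably covers your cells' exposure, and titrate anakinra, aiming for near-baseline Fas without toxicity. Claim independence from the receptor only if that control succeeds in the same experiment and the TNFα response still stands.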